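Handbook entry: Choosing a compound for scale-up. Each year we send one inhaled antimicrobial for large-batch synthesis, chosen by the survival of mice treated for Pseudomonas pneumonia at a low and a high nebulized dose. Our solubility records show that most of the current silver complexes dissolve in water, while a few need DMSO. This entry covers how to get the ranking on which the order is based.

1. Keep soluble complexes in water. Giving everything 10% DMSO may erase most of their high-dose benefit and send the wrong compound to synthesis.
2. Subtract the survival of a concurrent infected sham given the matching vehicle, because solvent alone can affect survival.
3. Also test soluble complexes in DMSO, prioritizing the high dose. Shams cannot reveal drug-solvent interactions, and evidence for this one is limited, so these bridging arms are your check.
4. If benefit changes with vehicle, rank compounds only within each vehicle, and choose between the winners as formulations.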